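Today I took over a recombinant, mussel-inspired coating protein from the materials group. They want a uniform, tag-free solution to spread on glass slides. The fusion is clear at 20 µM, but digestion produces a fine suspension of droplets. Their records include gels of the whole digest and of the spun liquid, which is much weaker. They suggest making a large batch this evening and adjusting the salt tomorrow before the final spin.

I do not want to stake the batch on salt. It disperses some condensates, such as yeast Dhh1, but those of Edc3 and Pat1 hold together in salt or glycerol and come apart in arginine. They also appear below 1 µM, so I cannot count on a little dilution either. Leaving droplets until tomorrow is a further risk, since older ones take more arginine and may become unrecoverable.

That knowledge comes from images of a few yeast proteins, so this material needs its own test. I will digest only aliquots, and within an hour of seeing droplets I will add pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM. Salt and glycerol get parallel tubes, with protein concentration matched throughout. I will check by microscope, centrifuge, and score supernatant band intensity divided by that of the same volume unspun.

The lowest additive level giving nearly full recovery wins, even if it is salt. Provided the protease tolerates it, I will include it from digestion onward, then coat the same day and check adhesion.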